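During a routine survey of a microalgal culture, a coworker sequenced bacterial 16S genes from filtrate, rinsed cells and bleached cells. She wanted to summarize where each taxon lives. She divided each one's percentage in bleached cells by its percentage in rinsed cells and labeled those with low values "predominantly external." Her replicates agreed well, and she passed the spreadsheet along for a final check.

The ratio column and its labels should both go. Even a bacterium that inhabits the algae can make up about a third of rinsed-cell reads yet under 5% once the cells are bleached. Its DNA may be damaged despite being inside, or its extracellular stage may outnumber the internal one. Both effects would be reproducible, so her tidy replicates offer no protection.

For depleted taxa whose association is supported by the rinsed and filtrate profiles, she should list the percentages before and after bleaching and write: "This taxon is closely associated, and its location is unresolved. Its depletion is compatible with surface attachment, intracellular growth with an extracellular stage, or loss of internal DNA."

She should not relabel them as internal, either. Surface bacteria also disappear, and the exception is documented for only one symbiont, without a proven mechanism.

Phylogenetic placement can flag obligately intracellular lineages, and 18S sequencing can reveal other possible hosts. Assigning a location requires taxon-specific fluorescence in situ hybridization, an antisense control, and orthogonal confocal views through many cells.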